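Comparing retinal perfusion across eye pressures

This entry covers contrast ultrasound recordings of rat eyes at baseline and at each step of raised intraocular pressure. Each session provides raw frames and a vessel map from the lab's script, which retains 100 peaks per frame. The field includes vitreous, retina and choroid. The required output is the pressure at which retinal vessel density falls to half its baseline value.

1. Rebuild every map with the peak limit off and all other settings untouched. A limit can delete the dim retina even when it exceeds the expected bubble number, mimicking pressure-induced closure. Evidence for this is qualitative, so check each recording for coherent vessels emerging above the vitreous background.
2. Keep these maps out of the pressure curve, because false localizations inflate their density.
3. Return to the raw frames and align them by phase correlation to correct motion. Remove tissue by singular value decomposition of roughly 800 frames, cutting at the curve's first inflection. Be cautious with additional high-pass filtering, which removes slow flow.
4. Subtract the standard deviation of vitreous intensity from all intensities, so less noise reaches localization.
5. Process upward and downward flow separately to reduce overlap. Localize without the limit, starting with a 3 × 3 Gaussian kernel.
6. Link by optimal assignment and discard tracks under 10 consecutive frames, since noise rarely persists.
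7. Confirm a nearly clear vitreous and separate layers. Only then plot density against pressure and read off the halfway point.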